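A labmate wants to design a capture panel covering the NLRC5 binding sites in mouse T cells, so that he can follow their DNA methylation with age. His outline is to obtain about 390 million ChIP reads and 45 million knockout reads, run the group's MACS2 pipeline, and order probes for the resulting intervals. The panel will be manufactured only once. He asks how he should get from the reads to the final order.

Any site the caller misses will have no probe. At this depth, MACS2 2.0.10 defaults yield only around half the NLRC5 peaks that subsets do, and other versions need checking.

Before ordering, he should call five random sets of 30 million reads beside the complete library, holding control and settings fixed. He should then match coordinates and verify recurring peaks that the complete call omits, using a biological replicate or knockout-controlled ChIP-qPCR. If they prove real, he should design probes from the subset peaks. If not, he should order from the complete call.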